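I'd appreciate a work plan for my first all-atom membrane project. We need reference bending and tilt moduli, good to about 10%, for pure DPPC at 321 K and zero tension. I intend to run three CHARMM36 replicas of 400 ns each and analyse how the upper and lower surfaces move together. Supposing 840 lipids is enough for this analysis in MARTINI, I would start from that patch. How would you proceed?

Your data will come from thermal ripples that must fit the periodic box. For side L, their wavevectors are q = (2π/L)√(i² + j²), with i and j integers. The leaflets share the long ripples and gradually part company near a wavevector qd. In DPPC under your conditions, qd is roughly 1.1 nm⁻¹ in MARTINI and 0.8 in CHARMM36, so the same patch offers fewer usable ripples after conversion. Replicas only resample the same wavevectors, which makes size the thing to settle first.

1. Equilibrate one CHARMM36 copy of your patch and collect a trial trajectory.

2. Fourier transform the upper and lower surfaces frame by frame, then compute C(q) = Re⟨h₊(q)h₋(q)*⟩.

3. Attempt a joint fit of the bending modulus κ, tilt modulus κθ and qd to L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴]. Restrict it to q < 0.9qd, which should be near 0.74 nm⁻¹.

4. Count the distinct nonzero magnitudes in that window, as this is the deciding step. With N = 840 and an area per lipid a of 0.63 nm², L = √(Na/2) is 16.3 nm. Your lowest magnitudes are 0.39, 0.55, 0.77 and 0.86 nm⁻¹. MARTINI admits all four, but expect only two in CHARMM36. Two cannot determine three parameters, and even four is barely enough.

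5. Redo the fit in time blocks and with several cutoffs to see how far the moduli wander.

6. If the patch proves inadequate, try about 1,800 lipids next. That gives a side near 24 nm and magnitudes of about 0.26, 0.37, 0.53 and 0.59 nm⁻¹, with a fifth at the edge of the window. Repeat the checks and verify that the errors have decreased.

7. Budget several hundred nanoseconds at that size for roughly 5–10% uncertainty. The longest waves can be much slower than in MARTINI, and further sampling may tighten the result.

Run the single trial now, and reserve the replica budget for the larger box.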